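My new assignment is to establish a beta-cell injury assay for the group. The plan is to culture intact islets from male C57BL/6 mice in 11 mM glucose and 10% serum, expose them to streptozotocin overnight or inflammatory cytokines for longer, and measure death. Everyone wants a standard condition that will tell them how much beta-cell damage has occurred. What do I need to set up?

I'm tempted to take the strongest death signal, since streptozotocin enters through GLUT2 and ought to target beta cells. But its selectivity depends on dose. Sixteen hours at 1 mM reduces beta cells specifically, while 1.5 mM kills almost the whole islet, for reasons still unclear in the non-beta cells. Forty hours of TNF-alpha and IFN-gamma at 1000 U/ml each with IL-1beta at 50 U/ml kills roughly half the cells, drawn from both populations.

So I need two survivor counts. I'll use a tdTomato beta-cell reporter, disperse treated islets together with their shed cells, and stain with FVS520 for flow cytometry. Heat-killed cells will check the dead gate, and beads will check recovery. Since dying beta cells lose the reporter, I'll count only living cells by type and divide each count by its vehicle value.

I'll compare vehicle with freshly dissolved streptozotocin at 0.5, 1 and 1.5 mM, and count both populations after cytokines too. Our streptozotocin standard will be a dose that lowers only the beta-cell count, most likely 1 mM.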